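A plant biologist would naturally assume that a PCR product of spliced size comes from spliced RNA. Yet unspliced bZIP60 template can give a small peak at that size, probably because its hairpin folds disturb copying.

Similarly, protein subunits paired by polysulfide treatment can appear single after a bulky label is attached, probably because labelling breaks a fragile sulfur bridge. In both cases, a step trusted to do one job creates a form that wasn't there before.

**Exercise**

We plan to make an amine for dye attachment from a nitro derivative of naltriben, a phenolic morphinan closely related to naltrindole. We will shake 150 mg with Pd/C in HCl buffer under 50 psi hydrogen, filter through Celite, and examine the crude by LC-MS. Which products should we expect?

**Solution**

Here too, a complex molecule meets reactive conditions chosen for a single change. Other susceptible sites may respond, diverting material into related forms. Hydrogenation corresponds to the copying or labelling, and the electron-rich phenol is a candidate site, so counting all the product as the desired amine could overstate the yield.

Analogy cannot name the byproduct. You need to know that nitronaltrindole under these conditions can give a monochlorinated amine, probably substituted on the phenol ring, by an unknown mechanism. For naltriben, expect the amine and suspect the same companion. Before assuming over-reduction (+2 Da), search in positive mode at +34 Da, looking for an isotope partner two units higher and one-third as intense. To avoid the risk, hydrogenate the free base with acetic acid replacing HCl.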